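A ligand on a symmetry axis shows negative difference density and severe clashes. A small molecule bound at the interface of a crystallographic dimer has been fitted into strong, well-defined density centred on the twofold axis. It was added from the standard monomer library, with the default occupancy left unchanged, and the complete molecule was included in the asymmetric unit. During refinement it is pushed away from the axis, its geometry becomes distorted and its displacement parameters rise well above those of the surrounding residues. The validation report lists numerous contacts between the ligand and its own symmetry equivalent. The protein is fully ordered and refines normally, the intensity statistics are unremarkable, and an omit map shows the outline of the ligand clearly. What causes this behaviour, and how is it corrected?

The ligand is being counted twice. The twofold generates a second, fully occupied copy on top of the first, so the excess scattering produces negative density and high B factors, while repulsion between the copies distorts the geometry.

- Refit the complete, undistorted ligand into the omit map, set every atom's occupancy to 0.5 and reset its B factors to those of neighbouring residues.
- Check that refinement ignores contacts with its symmetry mate, and exclude them explicitly if it still drifts.
- If the ligand's own twofold coincides with the axis, you can instead model half at full occupancy, with on-axis atoms at 0.5 and restraints across the axis.

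If negative density persists, refine a group occupancy below 0.5. Explain any remaining self-clashes at deposition as symmetry alternatives.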